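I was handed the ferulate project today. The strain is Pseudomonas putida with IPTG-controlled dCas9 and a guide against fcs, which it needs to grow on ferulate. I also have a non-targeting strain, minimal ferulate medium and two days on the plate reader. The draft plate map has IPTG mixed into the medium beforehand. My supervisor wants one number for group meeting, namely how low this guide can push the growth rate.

A quick run from that map could make the guide look barely half as effective as it is. Giving repression a head start sounds sensible, but with ferulate as the only carbon, any weakly repressed cells might dominate as the culture leaves lag. That mechanism is a guess, and support for the timing effect is slim, so I will keep the premixed wells for comparison.

My main wells will start without IPTG, from washed exponential cells. I will watch the quarter-hourly readings and bring IPTG to 0.25 mM when ln(OD) begins a steady rise. I cannot wait too long, because existing Fcs needs about three doublings to dilute. If the blanked plateau were 0.64, I would have to induce before 0.08.

I should expect nothing for a couple of hours and let the run go at least 24. The number to present is the smallest sliding-window slope of ln(blanked OD) after induction, taken at densities where the induced control still grows freely. Otherwise I could just be measuring the ferulate running out.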